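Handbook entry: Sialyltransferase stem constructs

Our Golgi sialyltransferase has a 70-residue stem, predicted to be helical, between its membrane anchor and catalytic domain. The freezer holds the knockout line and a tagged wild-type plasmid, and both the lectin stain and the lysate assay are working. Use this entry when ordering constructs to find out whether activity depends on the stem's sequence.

1. Order glycine-serine replacements of about 5, 38 and 70 residues. Matching the count alone does not control length, since extended chains reach over twice as far as helices.
2. Prioritize the 38-residue version, because linkers can fail by being too long or too short. Evidence for this starting point is thin, so keep all three.
3. Measure cellular product and activity per unit enzyme beside wild type, since expression can vary.
4. Judge from the best replacement. One full rescue shows that activity does not require the sequence under these conditions.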